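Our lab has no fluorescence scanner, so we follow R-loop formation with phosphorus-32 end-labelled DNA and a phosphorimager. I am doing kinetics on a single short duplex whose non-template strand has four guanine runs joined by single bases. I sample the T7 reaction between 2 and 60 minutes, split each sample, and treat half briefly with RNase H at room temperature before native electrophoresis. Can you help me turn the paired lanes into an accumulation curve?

Build the curve from the untreated halves. Your displaced strand can fold into a G-quadruplex with single-base loops, the kind most likely to help an R-loop survive gentle digestion, whatever label you use. The resistant, faster-running R-loop also appears before the slower, more digestible one. Differences between paired lanes could therefore distort the curve's shape as well as lower its height.

Quench without heat in about 10 mM EDTA and 0.08% SDS to release polymerase. At each time, calculate 100 × (counts in both shifted bands) / (total lane counts), and plot the individual bands too. Keep the radiolabel on the DNA only.

Before fitting, verify the bands. Neither should form with ITP plus GMP in place of GTP, and only the faster should form with 7-deaza-GTP plus GMP. Both should lie well above quadruplex-only DNA, prepared by slow cooling in 100 mM KCl and 40% PEG-200.

Evidence for this resistance is mixed between labs, so try increasing digestion times at 25 °C and 37 °C, running that folded DNA alongside.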